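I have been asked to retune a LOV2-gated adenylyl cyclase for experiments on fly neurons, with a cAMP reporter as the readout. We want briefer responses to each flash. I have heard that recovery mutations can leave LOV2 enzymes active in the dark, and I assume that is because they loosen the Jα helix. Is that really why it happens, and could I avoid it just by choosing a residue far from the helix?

I should separate the observation from my explanation. In LiCre, the LOV2–Cre fusion, both fast and slow mutations often produce pronounced dark activity in yeast. Findings are not uniform across labs, so I need to check our cyclase directly.

My helix story is only a hypothesis. Residues that set recovery might also steady the dark fold that holds Jα in place. Room light during growth might contribute too, particularly with slow variants. Neither idea is firm enough to let me pick a safe residue from a structure.

I will therefore express several candidates and the parent, rear them for equal times at one temperature, and measure cAMP with and without flashes. Unstimulated values get their own plot. Anything leaky or unresponsive goes.

For the rest, I will try 10- and 60-second periods at 10–50% illumination. Faster shutoff should appear as a deficit that narrows with more light. Published recovery rates will only guide my shortlist. I will use a variant that is both quiet and quicker, or else shorten the parent's flashes.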